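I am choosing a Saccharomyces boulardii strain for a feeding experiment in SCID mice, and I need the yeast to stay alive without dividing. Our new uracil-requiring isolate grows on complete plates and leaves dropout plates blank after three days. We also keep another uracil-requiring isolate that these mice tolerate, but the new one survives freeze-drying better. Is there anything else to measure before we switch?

Measure the lowest uracil concentration at which each isolate divides. Dropout plates offer none, whereas food and gut contents may offer enough for a true auxotroph to multiply.

Wash both isolates twice and seed them at equal low density in dropout broth. Prepare duplicates with zero uracil and twofold steps from 0.25 to 512 µM, extending the range if needed. Count cells initially and after one and two days, in three independent experiments. Plot log2(final/initial) against uracil, and locate the first rise above the zero control and the plateau.

If the new isolate responds at low micromolar levels, or much earlier in the series than the tolerated one, assume it can divide in mice. Prefer the isolate that needs more, bearing in mind that both may respond to traces.

No concentration certifies safety. Run a pilot of at least four weeks at the real dose, with SCID mice, wild-type controls and humane endpoints. Follow yeast counts and inflammation beyond the first week, and replate isolates with and without uracil to distinguish rescue from reversion.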